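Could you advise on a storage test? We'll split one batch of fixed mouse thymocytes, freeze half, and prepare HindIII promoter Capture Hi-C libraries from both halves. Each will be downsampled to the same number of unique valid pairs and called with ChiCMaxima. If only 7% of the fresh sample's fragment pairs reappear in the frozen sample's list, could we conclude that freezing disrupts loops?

Unequal depth is the obvious worry, but your downsampling removes it. What remains is that you're reading a change of coordinate as a change in the material. Two sparse draws from one distribution often peak in slightly different places.

Your halves will yield different draws of ligation products even if freezing is harmless, so preserved loops could be scored as lost, and you'd abandon a useful storage step.

Good replicates can share under 10% of exact ChiCMaxima calls. The figure depends on the caller, approaching half for GOTHiC without implying greater accuracy, and labs' findings are mixed. Your 7% alone would therefore not show damage.

Check your own baseline by making two libraries per treatment. Measure distances between nearest calls for each bait in the fresh pair, and choose a tolerance from them, typically 20 kb. That won't resolve individual enhancers, but a storage test needn't. Then report exact and tolerant agreement, and ask whether fresh matches frozen any worse than fresh matches fresh.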